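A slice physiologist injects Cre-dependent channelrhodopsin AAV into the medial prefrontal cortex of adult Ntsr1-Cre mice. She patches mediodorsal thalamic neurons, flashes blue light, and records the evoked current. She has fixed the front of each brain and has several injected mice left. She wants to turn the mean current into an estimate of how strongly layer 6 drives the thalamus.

Start with how the current arises. Approximately, I = Σ(N × p × q), summed over cell classes, where N counts opsin-expressing cells, p is their probability of contacting the recorded neuron, and q is the current per connection. Reading I as layer 6 strength assumes that N consists of layer 6 cells, as it does in motor cortex.

Prefrontal findings conflict and rest on few animals. GN220 can label a modest layer 5a population that densely innervates nucleus accumbens, leaving layer 6 empty. A line listed as GN209 can label mostly layer 6 corticothalamic cells, plus scattered layer 5 cells. Founder line remains an untested explanation. A tiny current could therefore mean either weak connections or a layer 6 N near zero.

It follows that she must measure N herself. She should confirm her line, immunostain the opsin's tag, and count cells against counterstains: FoxP2 marks layer 6, and layer 5a separates the calbindin and Ctip2 bands. Because p depends on where axons go, she should also image accumbens and thalamus before choosing where to record.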